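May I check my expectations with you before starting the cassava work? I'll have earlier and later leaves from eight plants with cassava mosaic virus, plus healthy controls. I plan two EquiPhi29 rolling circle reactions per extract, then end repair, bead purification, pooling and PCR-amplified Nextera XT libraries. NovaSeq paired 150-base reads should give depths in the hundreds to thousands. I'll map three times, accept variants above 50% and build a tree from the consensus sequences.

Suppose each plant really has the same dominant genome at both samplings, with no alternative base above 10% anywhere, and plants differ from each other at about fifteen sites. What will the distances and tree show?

Let's start with what these methods need. Rolling circle amplification favours small DNA circles, and Nextera needs double-stranded DNA. Cassava mosaic viruses have circular components of about 2.8 kb, and amplification turns them into long, largely double-stranded concatemers, so our material fits.

Could polymerase errors or uneven amplification change a consensus? We would need a wrong base to exceed half the reads. Sequencing errors run at roughly 1% or less, and a real minority base starts at 10% at most, so it needs at least a ninefold advantage. That could happen with only a handful of starting templates, but infected leaves normally supply vast numbers, and two reactions further dilute any chance jackpot.

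We also have DNA-A and DNA-B sharing a common region, which could confuse mapping. It is only about 200 bases long, so paired reads mapped against both components should mostly be anchored by unique flanking sequence.

We should therefore see zero differences between each plant's earlier and later samples, and about fifteen between plants. The tree will show eight pairs of identical tips, with zero-length branches within pairs, although relationships among plants may be weakly resolved. Healthy controls should yield no credible viral consensus. Any frequency changes among minority variants will be invisible in this tree.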